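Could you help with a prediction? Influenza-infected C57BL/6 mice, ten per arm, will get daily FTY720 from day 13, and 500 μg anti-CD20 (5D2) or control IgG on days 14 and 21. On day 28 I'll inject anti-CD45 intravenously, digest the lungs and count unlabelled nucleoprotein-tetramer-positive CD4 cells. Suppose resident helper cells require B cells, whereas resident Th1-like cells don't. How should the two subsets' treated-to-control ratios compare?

The treated-to-control ratio should be well below one for resident helper cells and close to one for resident Th1-like cells. The size of the helper cell drop will depend on how completely lung B cells are removed and how quickly the helpers decline without them.

Depletion begins on day 14, after priming, so both arms start with comparable responses. The following two weeks then test maintenance. FTY720 limits replenishment from lymph nodes in both arms, and excluding intravenously labelled cells restricts the count to those in the tissue.

Could anti-CD20 remove CD4 cells generally and give a false impression of dependence? Mouse CD20 is expressed overwhelmingly on B cells, with little or none on most T cells, so substantial direct killing is unlikely. A general loss would also lower both subsets, which share the same lungs, digestion and tetramer stain. It would not explain helper cells falling while Th1-like cells persist, so your comparison already contains the relevant control. The blood lymphopenia caused by FTY720 is common to both arms.

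Calculate the ratios from absolute numbers per lung, separating FR4-high PSGL1-low helpers from FR4-low PSGL1-high Th1-like cells. The Th1-like share of tetramer-positive cells will rise as the helpers disappear, even though their number stays about the same.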